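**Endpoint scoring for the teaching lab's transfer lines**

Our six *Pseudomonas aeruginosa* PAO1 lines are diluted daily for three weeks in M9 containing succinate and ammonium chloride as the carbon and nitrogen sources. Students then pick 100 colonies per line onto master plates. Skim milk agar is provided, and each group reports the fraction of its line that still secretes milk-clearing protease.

Ordinary halo scoring is appropriate here. Halos mislead when they are taken as proof of cooperation in populations living on protein, where rpoS mutants clear milk but exploit an aminopeptidase made by others. These lines live on succinate and ammonium. Their growth requires no extracellular proteolysis, so that form of cheating cannot occur and needs no extra screen.

1. Patch fresh colonies onto quarter-strength LB agar with 4% skim milk. Space them widely so that neighboring zones stay distinct.
2. Add wild type and a lasR mutant to each plate, so that normal and deficient clearing can be compared on the same agar.
3. Read the plates after 18 hours at 37°C. A fixed time matters because zones keep widening.
4. Repeat any patch that grew badly, since too few cells can mimic enzyme loss.
5. Divide halo-positive patches by all scorable patches, keeping the lines separate because each is an independent replicate.
6. Report this as the protease-positive fraction, which is the trait that the plate measures.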